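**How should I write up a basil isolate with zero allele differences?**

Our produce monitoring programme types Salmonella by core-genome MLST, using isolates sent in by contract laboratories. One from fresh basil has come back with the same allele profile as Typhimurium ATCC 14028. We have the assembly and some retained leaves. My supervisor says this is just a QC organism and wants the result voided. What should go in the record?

**Best answer**

Record it as positive, source unresolved. Descendants of that control strain also circulate in produce, animals and people, and can have the same core alleles as freezer stocks. Zero differences therefore cannot establish contamination.

Ask each laboratory involved whether it uses 14028 and handled it alongside your basil. Look beyond the typing loci: engineered markers indicate laboratory origin, while newly acquired natural plasmids or prophages favour time outside. Usually neither appears, which settles nothing. Check where other matching isolates came from, and have the retained leaves, or preferably a fresh sample, cultured independently.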